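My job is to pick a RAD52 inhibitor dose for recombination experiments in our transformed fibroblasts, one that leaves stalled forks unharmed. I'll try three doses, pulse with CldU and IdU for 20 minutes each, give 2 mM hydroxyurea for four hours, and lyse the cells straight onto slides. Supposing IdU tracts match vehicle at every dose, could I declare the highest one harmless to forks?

I'd be inferring that nothing was lost from the fact that something still stains. Whenever two copies occupy the same place and either is enough to give a signal, the measurement only registers the loss of both. Half-destroyed and untouched look alike.

The arm of a reversed fork is just such a pair, two nascent strands annealed together, each labelled. If MRE11 removes one, the other still draws the whole tract. That appears to be what happens under RAD52 inhibition, although the fibre evidence is limited to one line and one compound. So a flat dose response wouldn't establish protection, and I could carry a fork-damaging dose into every later experiment.

I need S1 nuclease to remove the surviving single strand before I measure. I'll permeabilise attached cells in buffer with 0.5% Triton X-100 for 5–10 minutes, wash, and give paired dishes 20 U/mL S1 or its pH 4.6 buffer alone for 30 minutes at 37°C. Then I'll wash, scrape and spread. Each dose and the vehicle also get a 50 µM mirin arm to inhibit MRE11.

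Shortening that appears only with S1 and is rescued by mirin will count against a dose. I'll take forward the highest one whose digested tracts match digested vehicle.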